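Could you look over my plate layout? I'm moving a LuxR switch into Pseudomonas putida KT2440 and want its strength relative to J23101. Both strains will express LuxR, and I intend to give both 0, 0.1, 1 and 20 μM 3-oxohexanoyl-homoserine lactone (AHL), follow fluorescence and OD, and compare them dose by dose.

Change the denominator. In E. coli, LuxR plus AHL cuts J23101 output by about three quarters at 20 μM, and less at ordinary doses, inflating ratios like yours. That is reason to check before trusting a dosed reference in P. putida, by comparing solvent with 20 μM beside an unaffected promoter.

A reference without AHL needs no such preliminary test. From background-subtracted readings, average S = (dF/dt)/OD over exponential growth, where F is fluorescence. Divide the switch's S at every dose by that of one solvent-only reference, and report it as containing LuxR without AHL.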